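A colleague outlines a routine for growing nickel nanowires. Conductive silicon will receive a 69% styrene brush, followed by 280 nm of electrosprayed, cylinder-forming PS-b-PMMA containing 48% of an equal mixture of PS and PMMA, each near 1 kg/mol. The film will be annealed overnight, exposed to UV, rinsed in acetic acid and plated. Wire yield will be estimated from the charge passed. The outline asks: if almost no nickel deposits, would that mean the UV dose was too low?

Review: A failure to plate would not establish underexposure. Plating needs channels from the solution to the electrode, and this film may have none at any dose. The brush suits the usual rule for vertical cylinders in neat PS-b-PMMA. In sprayed films around 300 nm thick with about half very short homopolymer, however, well-ordered cylinders lie horizontally on that brush. More UV will not stand them up.

Please add these steps ahead of any dose series.

1. Set aside an annealed piece of the actual template. Measure it by grazing-incidence X-ray scattering and cross-sectional SEM, following the domains all the way to the silicon. This is the most important addition. If the cylinders span the film, it makes sense to investigate exposure, residue and electrical contact. If they lie flat, fix the template first.

2. Before blaming the homopolymer, which is only a possible cause, prepare neat copolymer alongside a blend containing 25% PS and 25% PMMA by mass. Match the brush, thickness and spraying method.

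3. Anneal the pair together until the neat film orders. Your overnight treatment will probably need to be hotter and longer.

4. Image each top surface and cleaved edge. Vertical neat cylinders next to horizontal blend cylinders show that blending changes the preference. Horizontal cylinders in both show that the surfaces or process already favor them. Vertical cylinders in both mean that the usual rule holds under that treatment. If the neat film is still random below the surface, the cause remains open. Apply the finding only to the anneal used, because temperature can alter orientation too.

5. If the blend still lies flat, screen further brush compositions using the blend itself and the anneal intended for production.

Go ahead with the test pieces now, and begin optimizing UV and plating once a cross section shows cylinders reaching the electrode.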